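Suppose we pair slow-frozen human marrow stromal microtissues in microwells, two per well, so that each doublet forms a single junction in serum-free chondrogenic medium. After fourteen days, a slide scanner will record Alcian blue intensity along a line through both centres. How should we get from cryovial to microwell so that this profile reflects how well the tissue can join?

Start from what the line crosses: an interior, two former surfaces and another interior. The junction reading therefore comes from the outermost cells.

Those are the cells that die when thawed microtissues go straight into serum-free medium. A shell of thickness t on a sphere of radius r occupies 1 − (1 − t/r)³ of its volume. If t were a twentieth of r, losing the entire shell would leave about 86% alive. Overall viability can thus look respectable while the joining surface is dead. Such tissues still fuse, but leave a persistent glycosaminoglycan-poor band, most likely from dead cells sandwiched between them.

It follows that the surface needs protecting before pairing, which graded washing achieves. Thaw and work at 37 °C. Wash each 1 mL of vial contents in 10 mL of DMSO-free medium with 90% fetal bovine serum. Allow five minutes in 50% serum and five in 10%, then wash into serum-free medium.

Since 20% oxygen also makes junctions pale, culture the washed pairs at 2% and read their profiles against never-frozen doublets.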